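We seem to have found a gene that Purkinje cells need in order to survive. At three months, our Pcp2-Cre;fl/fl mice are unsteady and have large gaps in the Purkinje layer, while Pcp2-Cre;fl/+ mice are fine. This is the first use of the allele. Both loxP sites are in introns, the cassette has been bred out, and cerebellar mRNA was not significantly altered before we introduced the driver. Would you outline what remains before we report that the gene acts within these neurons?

Using Cre-positive heterozygotes as controls is customary, but it leaves you unable to tell Purkinje deletion from the effect of inheriting two altered copies. Even an allele built like yours may make almost no protein, since introns can contain essential signals and measurable mRNA need not be functional.

Your priority is to obtain fl/fl animals with no driver. Mate Cre-free heterozygotes, and genotype embryos if well under a quarter of weanlings are homozygous. At three months, score gait and Purkinje number beside wild types and both existing groups. In younger animals, before degeneration, examine neighboring sections for transcript and protein, using an antibody that distinguishes paralogs. Look outside the cerebellum for any known null defects too.

Should these mice have normal protein and cerebella, map recombination with a reporter and make your claim for that lineage. Should they show milder disease, disclose it and credit Cre with only the excess. Should they be just as affected, describe a constitutive hypomorph, and use Purkinje-specific rescue or a redesigned allele to find where the gene acts.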